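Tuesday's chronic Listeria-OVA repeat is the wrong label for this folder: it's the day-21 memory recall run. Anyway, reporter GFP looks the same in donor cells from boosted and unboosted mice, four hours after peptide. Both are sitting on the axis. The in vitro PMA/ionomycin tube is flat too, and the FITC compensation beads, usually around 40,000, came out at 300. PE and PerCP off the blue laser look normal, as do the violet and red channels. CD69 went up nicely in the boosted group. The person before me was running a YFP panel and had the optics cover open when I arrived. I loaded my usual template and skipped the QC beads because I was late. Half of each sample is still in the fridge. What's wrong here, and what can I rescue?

Most likely the previous user changed the filters in front of the FITC/GFP detector and didn't restore them. Your beads fell over a hundredfold, so the fault is independent of your cells, and normal PE and PerCP show that the blue laser is fine. A YFP filter alone would usually pass a fair amount of FITC, so look for a mismatched mirror and filter, or something badly seated. Failing that, the template may have the wrong voltage or detector assignment, or the detector itself has failed.

Your remaining samples should be rescuable, so keep them cold and dark while you do the following.

1. Ask the previous user or core staff to compare the optics with the standard configuration, typically a 530/30 bandpass behind a 505 longpass. Reseat both and close the cover.
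2. Check that the software configuration and FITC voltage match your last good run.
3. Run the QC beads, then the FITC beads, which should return to around 40,000. If they don't, move to another cytometer and report the fault.
4. Run a little of the PMA/ionomycin tube against unstimulated cells. If the beads recover but this stays flat, check reporter genotype and any fixation or permeabilisation, which can destroy GFP signal.
5. Redo compensation, ideally with GFP-positive cells, then filter and acquire the remaining samples with fresh viability dye if they're unfixed.

Run them today if possible. GFP usually survives overnight at 4°C, but viability will slip. If you must wait longer, stain with a fixable viability dye, fix in 1 to 2% methanol-free formaldehyde for 15 minutes on ice, and wash into buffer, treating all tubes alike.

The first run's GFP values can't be recovered by recompensating and say nothing about the boost. The CD69 result and donor frequencies should stand once you've checked compensation, and they suggest that the recall worked. Note the fault alongside those files when you rename the folder as the day-21 memory recall run.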